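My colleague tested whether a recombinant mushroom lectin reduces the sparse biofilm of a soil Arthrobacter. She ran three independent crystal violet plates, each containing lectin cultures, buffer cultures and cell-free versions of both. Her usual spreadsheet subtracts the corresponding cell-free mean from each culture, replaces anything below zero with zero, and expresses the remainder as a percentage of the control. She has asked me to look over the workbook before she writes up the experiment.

The plate layout is good, but the calculation needs redoing. Lectin can cause more staining in sterile medium than it does among bacteria. Her subtraction could therefore remove signal that belongs to the biofilm, and the zero rule would disguise an impossible value as complete inhibition.

She should first plot the four raw means from each plate and confirm that buffer cultures stain clearly above sterile buffer. If cell-free lectin outstains the lectin culture, it cannot be that culture's background. A lower reading would not validate the subtraction either.

She should then blank both cultures against sterile buffer and test D, the lectin culture minus the buffer culture, across the three experiments. The difference between sterile lectin and sterile buffer, I, belongs in a separate panel labelled as interference.

Provided cultures retain between none and all of that interference, the effect lies between D − I and D, sampling error aside. A clearly negative D supports inhibition, whereas a D near zero means no detectable change in staining. Microscopy of the attached cells can resolve any remaining doubt.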